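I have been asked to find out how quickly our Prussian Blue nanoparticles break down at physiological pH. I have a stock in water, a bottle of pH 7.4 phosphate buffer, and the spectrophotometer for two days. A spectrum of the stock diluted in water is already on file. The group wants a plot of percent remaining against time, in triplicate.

The absorbance of these particles depends on pH as well as on how much material is present. Within seconds of entering pH 7.4 buffer, the band moves toward the blue and drops by about 20%, and acid brings it back. If I divided by the spectrum on file, a sample that was 85% intact would look about 68% intact.

So each replicate needs its own reference in buffer. I will blank with buffer at the assay temperature, add stock to that same buffer, mix, and read within a minute. Decomposition takes hours, so little can vanish by then. I will stay at the buffer peak, probably 685–690 nm, and plot 100 × A(t) / A(0) from blank-corrected readings, checking that the pH stays put.

I cannot assume our particles drop by exactly 20%, since that figure rests on one formulation. A few extra early readings will show how ours behave, and let me extrapolate to mixing if they fade fast. A water dilution will serve only as a stability control.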